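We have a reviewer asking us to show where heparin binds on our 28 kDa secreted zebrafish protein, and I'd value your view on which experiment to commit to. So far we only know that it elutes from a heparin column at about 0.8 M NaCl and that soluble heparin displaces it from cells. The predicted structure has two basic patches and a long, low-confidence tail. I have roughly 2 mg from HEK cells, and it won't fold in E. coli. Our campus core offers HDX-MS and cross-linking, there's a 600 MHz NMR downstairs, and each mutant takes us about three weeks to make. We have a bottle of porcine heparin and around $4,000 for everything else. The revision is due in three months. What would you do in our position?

I'd commit to mutagenesis. HDX can miss heparin binding through side chains, especially in a disordered tail, while cross-linking maps it poorly and NMR needs expensive labeling in HEK cells.

Make three constructs in parallel: a tail deletion and one mutant per patch, each changing three or four exposed lysines or arginines to alanine. Compare them with wild type by salt gradient on your heparin column and in your cell-binding assay. Check folding by size exclusion and thermal shift, so that weaker binding is interpretable.

That leaves time for a second round, combining mutations if effects are partial or narrowing down the site. If the deletion isn't secreted, neutralize the tail's basic residues instead.

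Reserve about half the budget for HDX with a defined dp8 heparin, in case the patch mutants misfold. If you use your porcine heparin instead, titrate from about five proteins per chain, since even equimolar long chains can cause blanket protection and peptide loss. This varies between systems, so pilot each ratio with 30-second labeling.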